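Whenever related sequences are copied together, some may be recovered less well than others, and repetition simply reproduces the distortion. Human gene counting provides an example. An unrecorded variant at a primer site can stop one copy amplifying, so a person with four copies consistently scores three. An assay that recognises different sites is needed to reveal the missing one.

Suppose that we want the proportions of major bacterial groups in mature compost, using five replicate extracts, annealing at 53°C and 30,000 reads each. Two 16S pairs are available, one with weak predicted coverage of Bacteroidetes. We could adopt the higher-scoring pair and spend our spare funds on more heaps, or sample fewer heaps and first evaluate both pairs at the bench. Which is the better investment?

Compost lineages, like a person's gene copies, may differ from the sequences on record, and extra heaps would all inherit the chosen primers' preferences. There is one difference. Losing a target copy pushes the gene count down, but a phylum's share rises or falls according to whether it amplifies better or worse than the community as a whole. A check for losses alone could therefore pass a pair that exaggerates Bacteroidetes.

Choose the bench evaluation. In soil, coverage predictions can get even the direction wrong, with a poorly covered phylum appearing in excess. The mechanism is unconfirmed, and compost needs its own test. Set weighted scores beside total mismatch counts, which may anticipate the reads more faithfully. Sequence the five extracts with both pairs, and measure the flagged and dominant groups in them by specific qPCR, dividing by total bacterial copies. Judge disagreements on both sides against replicate variation. Because qPCR has primer biases too, resolve important conflicts by shotgun sequencing before committing to a pair.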